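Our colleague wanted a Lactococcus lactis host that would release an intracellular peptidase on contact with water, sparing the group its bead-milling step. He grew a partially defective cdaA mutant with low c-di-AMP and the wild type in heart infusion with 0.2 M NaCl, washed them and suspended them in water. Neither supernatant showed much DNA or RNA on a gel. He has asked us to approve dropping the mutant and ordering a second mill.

The purchase should wait, because this gel cannot rule out the mutant. Heart infusion and added salt can each produce cells that withstand water despite low c-di-AMP. Rinsing away the medium does not undo that, probably because growth has already determined their turgor. His preparation favored a negative answer.

The essential change is to harvest from unsalted glucose-yeast extract broth (GY). We recommend the following repeat.

1. Maintain both strains and raise starters in glucose-M17, unshaken at 30°C, with salt only if required.
2. Make each liter of GY with 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4. Dilute the starters into it a hundredfold and harvest around OD600 0.5. If the mutant will not grow, give both hosts the minimum NaCl it needs.
3. Alongside, raise the mutant in GY with 0.05, 0.1, 0.15 and 0.2 M NaCl as rescue controls.
4. Collect 1.5 mL portions at 12,000 × g for 3 minutes. Rinse with buffer (0.1 M K2HPO4 adjusted to pH 6.5 with phosphoric acid, plus 10 mM MgSO4), then with one-tenth-strength buffer. Spin for 1 minute each time and save the rinses.
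5. Suspend in 100 µL of pure water, start a 3-minute spin at 17,000 × g within 1 minute, and run 20 µL of the liquid on agarose.

If the mutant releases more genomic DNA and rRNA than the wild type, and salted growth suppresses this, it remains a candidate host. If neither releases any, he should examine the rinses and test a different medium before abandoning it.

The medium effect rests on limited, qualitative evidence, so he should include his original broth for comparison. Bright bands also do not establish enzyme yield. The equipment decision should rest on peptidase activity released from GY-grown cells, measured against a milled portion of the same culture.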